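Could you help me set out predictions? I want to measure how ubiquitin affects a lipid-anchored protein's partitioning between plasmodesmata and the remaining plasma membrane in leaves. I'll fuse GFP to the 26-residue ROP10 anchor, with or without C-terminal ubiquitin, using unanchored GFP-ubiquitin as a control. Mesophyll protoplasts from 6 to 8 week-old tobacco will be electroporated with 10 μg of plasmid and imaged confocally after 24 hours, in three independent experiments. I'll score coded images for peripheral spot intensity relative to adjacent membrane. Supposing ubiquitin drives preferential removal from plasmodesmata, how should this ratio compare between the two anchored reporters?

My first thought is that preferential removal from plasmodesmata should lower the spot-to-membrane ratio for the ubiquitin fusion. That assumes the spots are plasmodesmata, though, so I need to consider what the preparation leaves me to image.

Plasmodesmata are membrane-lined channels through the wall between neighbouring cells. Making protoplasts digests that wall and separates the cells, destroying the channels. An isolated protoplast might start rebuilding its wall within 24 hours, but it has no neighbour to connect with. I might tolerate somewhat altered trafficking in protoplasts, since they still endocytose, but here the compartment in the numerator is missing. Any membrane remnants would not represent working plasmodesmata, and the reporter is only made after isolation.

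I also wonder what would get scored in their place. Ubiquitin can act as an endocytic signal, and the large vacuole presses the cytoplasm into a thin peripheral layer. Endosomes there could easily look like spots on the plasma membrane. The ubiquitin fusion could therefore show brighter spots against a depleted membrane, giving a higher ratio even if your hypothesis is true in leaves. Unanchored GFP-ubiquitin would not tell me what those spots were.

So I would predict no meaningful plasmodesmal ratio from this experiment. I expect a fairly smooth outline for the anchor alone and probably endosomal dots with ubiquitin. To test your idea, I would express the constructs in intact leaves by agroinfiltration or bombardment, identify plasmodesmata independently with aniline blue or PDLP1-mCherry, and first confirm that the anchor-only reporter is detectable there. In that setting, preferential removal predicts a lower ratio of plasmodesmal to adjacent membrane intensity with ubiquitin, whereas equal proportional removal from both would leave it unchanged.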